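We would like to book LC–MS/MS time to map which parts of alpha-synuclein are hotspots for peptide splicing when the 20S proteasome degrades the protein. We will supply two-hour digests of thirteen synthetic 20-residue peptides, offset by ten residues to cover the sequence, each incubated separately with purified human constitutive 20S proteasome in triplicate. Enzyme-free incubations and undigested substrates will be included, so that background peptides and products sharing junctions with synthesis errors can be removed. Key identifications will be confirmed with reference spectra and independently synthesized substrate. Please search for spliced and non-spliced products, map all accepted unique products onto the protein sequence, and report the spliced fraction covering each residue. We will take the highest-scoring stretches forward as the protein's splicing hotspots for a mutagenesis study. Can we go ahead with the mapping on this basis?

Thirteen 20-residue peptides at that offset cover all 140 residues, so there are no gaps. My first worry with spliced products would be synthesis errors masquerading as splicing, but your undigested substrates, enzyme-free incubations and independent synthesis deal well with that, and reference spectra address misassignment. I expect the confirmed products to be real products of those peptides.

I am much less sure that they would be products of alpha-synuclein. Splicing happens when a fragment attached to the catalytic threonine is attacked by another fragment's amino terminus before water releases it. It therefore depends on which cuts occur and which fragments share the chamber. Each synthetic peptide brings artificial ends, including an amino terminus that can act as a splice partner without any cleavage. Separate incubations also prevent distant parts of the protein from meeting, while many copies of one short sequence may favour joining between copies. The intact chain enters and is cut in its own order, supplying a different set of partners. Hotspots could thus be both created and lost.

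I considered whether the analysis could repair this. I could adjust for the first and last ten residues appearing in only one peptide, discard products retaining artificial ends and compare overlapping peptides. None of that would recover products that never had a chance to form, and triplicates would simply reproduce the bias. You could end up mutating a stretch that splices well only as a 20-residue fragment.

Nor do I see a need for short substrates here. They are convenient when a folded protein cannot enter the 20S core, but alpha-synuclein is disordered and can be degraded without ubiquitin or an unfolding step. The search becomes larger, though it remains manageable for one protein.

I am fairly confident, then, that we should not book the mapping on these digests. Please supply triplicate digests of full-length, monomeric recombinant alpha-synuclein with the same controls, after a short time course to confirm that two hours gives suitable turnover. I will map those products, and you can choose the stretches for mutagenesis from that map.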